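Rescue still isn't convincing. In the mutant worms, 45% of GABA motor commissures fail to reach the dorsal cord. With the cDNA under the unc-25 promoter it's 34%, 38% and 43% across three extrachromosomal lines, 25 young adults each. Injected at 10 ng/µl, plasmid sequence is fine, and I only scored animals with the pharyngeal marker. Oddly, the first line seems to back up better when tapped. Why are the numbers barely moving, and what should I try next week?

My best bet is that too few neurons get enough protein while their axons are growing. In order, I'd consider these causes:

1. The arrays are mosaic or weakly expressed. A pharyngeal marker doesn't establish that the DD and VD neurons inherited the array. Reinject at about 25 and 50 ng/µl with an SL2-linked fluorophore that contrasts with your axon marker, so you can identify expressing cells.

2. The gene acts in another tissue. Commissures also depend on hypodermis and muscle. If the genomic locus rescues, try the cDNA under dpy-7, myo-3 and unc-119 promoters to find where it's needed.

3. The timing or isoform is wrong. DD axons grow in the embryo and VD axons around late L1 to L2, so unc-25 may supply too little protein early on. Try the earlier unc-119 promoter, and check WormBase for other isoforms.

4. The dose is too high. Excess guidance protein can itself misroute axons. Cross an existing array into wild type, and drop to 1 to 2 ng/µl if it causes defects.

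Next week, inject the fluorescent version and, separately, a genomic fragment or fosmid covering the gene. Rescue confined to fluorescent neurons would point to mosaicism. Genomic rescue with no improvement in those neurons would point to tissue, timing or isoform. If neither works, check a second allele or outcross, as a background mutation may contribute. If rescue remains variable, move to a single-copy insertion.

While those lines come up, rescore the existing ones blind against their marker-negative siblings, using about 40 animals per group and treating each animal as one observation. Your 34% could be real partial rescue, but the present numbers don't establish it.

The better backing is worth a blind tap test on those same animals before mounting. It could reflect a few restored connections or improved GABA neuron function independent of guidance, so report it separately from commissure rescue.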